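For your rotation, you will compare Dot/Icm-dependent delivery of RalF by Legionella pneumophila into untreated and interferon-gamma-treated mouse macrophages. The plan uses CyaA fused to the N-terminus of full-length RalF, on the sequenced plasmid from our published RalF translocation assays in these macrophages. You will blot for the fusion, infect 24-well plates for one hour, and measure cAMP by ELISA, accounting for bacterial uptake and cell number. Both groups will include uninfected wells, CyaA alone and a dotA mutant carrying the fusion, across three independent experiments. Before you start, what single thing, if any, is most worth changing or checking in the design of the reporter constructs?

I start with whether the fusion can leave the bacterium. Dot/Icm recognises a signal at the C-terminus of RalF, so a tag at that end could block delivery. Here CyaA is on the N-terminus and RalF is full length, which leaves the signal free. A frameshift or an unstable protein would also spoil things, but the plasmid is sequenced, it has already reported translocation in these macrophages, and I will be blotting for the fusion.

Next I consider where else the enzyme could end up and still make cAMP. CyaA needs calmodulin, which the bacteria lack, so fusion that stays inside them is essentially silent. Interferon-gamma could increase damage to vacuoles and bacteria, releasing reporter into the cytosol without secretion. That would mimic delivery, but CyaA alone would be released too, and the dotA mutant tests whether the signal needs the transporter. The dotA strain occupies a different compartment, so it is useful that I have both controls in both treatment groups.

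Once delivered, the fusion brings RalF's Arf exchange activity with it. I could inactivate that domain, but the same protein enters both groups, the infection lasts only an hour, and I would be trading a validated construct for an untested one. One hour also leaves little room for differences in bacterial replication, while differences in uptake and macrophage number are already accounted for.

Finally, the product has to persist until I lyse the cells. Interferon-gamma might shift basal cAMP, which the uninfected wells will show. It could conceivably alter cAMP turnover too, which bears on how I interpret a modest difference, but that is a property of the host cell and gives me no reason to rebuild the reporter.

I see little risk in the constructs, and nothing worth changing or checking beyond the planned blot. I will go ahead as designed.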